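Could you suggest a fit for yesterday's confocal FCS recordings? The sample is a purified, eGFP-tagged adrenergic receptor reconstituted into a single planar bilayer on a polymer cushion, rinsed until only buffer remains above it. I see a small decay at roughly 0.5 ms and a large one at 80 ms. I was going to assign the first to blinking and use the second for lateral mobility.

Go ahead with that assignment. In cells, a decay this fast can come from receptors moving on internal membranes within the focus, and it then needs a 3D diffusion term. Your rinsed, single bilayer has no such reservoir.

Use ordinary 2D diffusion with blinking:

G(τ) = (1/N)[1 − B + B·exp(−τ/τB)]/(1 + τ/τD) + G∞

Here B is the dark fraction. Initialize τB at 0.5 ms and τD at 80 ms, then inspect the weighted residuals. Your lateral coefficient is w₀²/(4τD), using the measured beam radius w₀.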